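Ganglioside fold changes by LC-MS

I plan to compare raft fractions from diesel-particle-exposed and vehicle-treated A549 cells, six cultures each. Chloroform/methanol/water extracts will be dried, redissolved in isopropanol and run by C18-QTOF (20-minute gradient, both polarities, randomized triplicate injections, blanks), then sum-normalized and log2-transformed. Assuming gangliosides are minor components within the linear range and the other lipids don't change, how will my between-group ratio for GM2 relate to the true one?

Let's follow a GM2 molecule out of the raft fraction. It has a ceramide tail and a large, charged sugar head, so when chloroform, methanol and water separate, it tends to enter the upper, watery phase. If we keep the lower phase, we may lose much of it. After drying, it meets isopropanol, a mediocre solvent for it, and some may stay on the tube wall. It is chemically stable through these waits, and the solvents have stopped the enzymes that would alter it.

Does its fate depend on which culture it came from? At trace levels, partitioning takes a roughly constant fraction, set by solvent proportions, salts and bulk lipid, which should all match. If we recover 20% from each group, a true doubling still reads as a doubling. To distort the ratio, we would need unequal recovery or a saturated solution, and neither is likely for a minor component in matched extracts. Poor recovery mainly costs sensitivity, and we've assumed the signal is in the linear range.

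Then our molecule is ionized and divided by the total signal. Its co-eluting neighbours are unchanged, so suppression should match too. Could its own increase inflate the denominator? If gangliosides make up 1% of the signal and all double, we get 2/1.01, or 1.98, which is negligible.

So we should measure approximately the true GM2 ratio, with a doubling appearing as about +1 in log2 units, best read in negative mode. That describes GM2 relative to raft-fraction lipid, although its absolute abundance may be considerably underestimated.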